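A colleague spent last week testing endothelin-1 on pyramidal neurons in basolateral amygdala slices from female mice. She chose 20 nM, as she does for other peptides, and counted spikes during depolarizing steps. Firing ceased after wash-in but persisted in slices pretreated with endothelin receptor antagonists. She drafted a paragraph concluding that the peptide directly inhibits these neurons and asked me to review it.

Traces like these can arise when endothelin-1 constricts the vessels left in a slice. At concentrations of 1 nM and above, the recording becomes unstable, probably as tissue pulls against the pipette, and action potentials are lost. Antagonists block the vascular receptors too, so protection does not locate the effect in neurons. Adding vehicle controls would not settle it either.

I advised her to withhold the conclusion and repeat the work below the dose that affects vessels. She should try 50, 100 and 200 pM, each on a new slice, while comparing a large neighboring vessel with its baseline image. The dose to keep is the highest that causes no constriction or displacement and allows 30 minutes with series resistance changing by no more than 15%. About 200 pM is likely, but that estimate is lightly supported and her images must confirm it.

There she should expect weakened firing that stronger current can still drive. Her antagonist experiments belong at that dose, along with antagonist-only and time-matched vehicle groups.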